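Scattered spots of the dye FM4-64 in yeast are easily misread as a fragmented vacuole, the cell's digestive compartment. In cultures that are ceasing to grow, they may just be dye in transit. For unknown reasons, a delivery that normally takes half an hour needs several hours.

Similarly, the enzyme ACF seems to park certain defective nucleosomes, the spools that package DNA, midway along a fragment. With little enzyme, further travel takes many hours or days, probably through slow equilibration, whereas excess enzyme exposes it promptly. In both cases, an unfinished process passes for a final state.

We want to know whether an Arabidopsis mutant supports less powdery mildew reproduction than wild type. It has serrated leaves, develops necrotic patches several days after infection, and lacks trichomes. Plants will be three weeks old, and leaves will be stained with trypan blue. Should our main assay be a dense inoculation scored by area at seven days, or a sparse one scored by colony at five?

One trait takes days to develop, so an observation could end before its consequences begin.

| Part | Yeast | Nucleosome | Leaf |
|---|---|---|---|
| Slow event | Dye delivery | Onward sliding | Necrosis |
| Slowed by | Culture age | Scarce enzyme | Few spores |
| Premature verdict | Broken vacuole | Stops midway | No resistance |

The fungus requires living tissue, so necrosis probably limits it, and the five-day assay risks a false negative. The influence of spore number cannot be deduced from these analogies. It is a particular finding, based on one mutant, that lesions come sooner at high density and that the associated resistance can depend on dose.

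Choose the dense assay. Inoculate both genotypes at about 100 conidia/mm², and on day seven stain leaves from at least ten plants each. Count mature conidiophores in five random fields of about 0.16 mm² per leaf, dead patches included, and divide by the total area examined. Run 1 conidium/mm² alongside to test for earlier resistance.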